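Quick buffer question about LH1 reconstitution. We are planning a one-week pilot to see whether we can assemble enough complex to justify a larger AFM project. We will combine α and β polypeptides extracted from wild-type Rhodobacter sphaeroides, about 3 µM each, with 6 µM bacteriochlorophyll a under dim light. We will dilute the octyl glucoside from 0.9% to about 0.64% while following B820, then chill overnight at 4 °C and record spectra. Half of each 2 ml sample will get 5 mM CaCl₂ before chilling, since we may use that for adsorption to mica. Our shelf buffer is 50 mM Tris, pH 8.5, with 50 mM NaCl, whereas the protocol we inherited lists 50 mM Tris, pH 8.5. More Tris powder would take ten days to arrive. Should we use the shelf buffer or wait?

The only difference is 50 mM NaCl, and its most plausible route to trouble is through the detergent. I am diluting octyl glucoside from about 31 mM to 22 mM, close to its typical critical micelle concentration of 20 to 25 mM, so a shift could matter. Assuming a typical salting-out coefficient of 0.3 log units per molar, this salt lowers that threshold by about 3.5%, or 0.8 mM. That is small beside the 9 mM dilution and equals only about 0.02% detergent. The transition can be steep, but I am following B820 as I dilute, so I would see and accommodate such an offset. Chilling then drives association further.

Could the salt disturb the complex directly? The Tris contributes roughly 15 mM ionic strength, so the total rises to about 65 mM. That is a large relative change, but still a mild condition for an assembly held mainly by helix packing, histidine coordination of the pigment and hydrogen bonds. Screening the charged termini might alter the yield somewhat, but I see no reason for it to turn a workable preparation into a failure. Tris will become more alkaline at 4 °C, but essentially equally in either buffer.

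The calcium adds another 15 mM ionic strength. Rhodobacter sphaeroides LH1 does not require calcium to assemble, so there is no essential site for sodium to compete for. Any aggregation caused by calcium would be a risk in either buffer, and the split samples already test its effect. Sodium could influence adsorption to mica, but this pilot ends with spectra, and the deposition buffer can be chosen later.

Waiting ten days would cost more time than the whole pilot to remove a difference that is unlikely to affect its verdict. I am confident in using the shelf buffer and would start now.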